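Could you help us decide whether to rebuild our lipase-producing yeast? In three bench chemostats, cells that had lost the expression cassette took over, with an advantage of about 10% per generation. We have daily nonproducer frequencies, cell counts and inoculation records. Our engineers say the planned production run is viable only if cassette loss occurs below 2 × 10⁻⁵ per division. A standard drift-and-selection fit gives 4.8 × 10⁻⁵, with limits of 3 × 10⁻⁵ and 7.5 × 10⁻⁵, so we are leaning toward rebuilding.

The detail that matters is a 10% advantage inside a chemostat. Your standard fit is presumably Wright–Fisher, which under these conditions recovers the advantage but inflates the rate about three- to fivefold, even with the right effective population size. The curves still match because the rate absorbs timing errors.

For a provisional correction, divide your estimate by four, the lower limit by five and the upper by three. That gives 1.2 × 10⁻⁵, ranging from 6 × 10⁻⁶ to 2.5 × 10⁻⁵. This straddles your threshold, and the factor is thinly supported, so do the following before rebuilding.

1. Model producers, nonproducers and other beneficial mutants with gᵢ = rᵢS/(S + k), dxᵢ/dt = xᵢ(gᵢ − D) and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. Here x is density, r maximum growth rate, S and S₀ vessel and feed nutrient, k the half-saturation constant, D dilution rate and Y yield. The advantage is s = ln(2) × (r_nonproducer/r_producer − 1).

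2. Simulate from inoculation, drawing Poisson divisions, washouts and mutations in short steps. Count generations of ln(2)/D from the same moment your records do.

3. Train a spline-flow neural posterior estimator on 10,000–100,000 simulations from broad log-uniform priors for rate and s. Confirm stability with independent training sets.

4. Fit the vessels individually, keeping only the first sweep if late reversals spoil the early fit. Vary the competing mutants' assumed rate and benefit.

5. Fit both models to chemostat simulations with known parameters near yours. Record estimated-to-true rate ratios and interval coverage.

6. Give the engineers the chemostat estimate, or your original divided by the measured ratio.

If the whole interval lies below the threshold, keep the strain for a pilot run. If it lies above, rebuild, and if it still straddles, gather more data. The pilot matters because this rate remains model-dependent, and competition assays can verify only s.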